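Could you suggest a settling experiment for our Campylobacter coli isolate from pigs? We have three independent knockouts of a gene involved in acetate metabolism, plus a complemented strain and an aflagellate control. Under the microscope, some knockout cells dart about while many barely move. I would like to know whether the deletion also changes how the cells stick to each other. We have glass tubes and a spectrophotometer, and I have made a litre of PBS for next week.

Make some Mueller-Hinton broth too, because the liquid you choose may determine your answer. Your cells could have a partial flagellar defect. In C. jejuni, the resulting reduction in clumping can be invisible in PBS or broth alone but apparent in broth with 0.002% Tween-20. Whether that carries over to C. coli is uncertain, so begin with a pilot.

1. Suspend overnight plate growth of every strain at OD600 1.0 in each of those three liquids, using three 5 mL tubes apiece. The detergent tubes each take 10 µL of 1% Tween-20.
2. Remove and measure the uppermost millilitre straight away against a matching blank.
3. Let the tubes rest at room temperature, then sample likewise at 24 hours for your main comparison. A further reading at 48 hours shows whether the knockouts catch up.
4. Divide each fall in OD by the starting OD and multiply by 100.

If parent and knockouts both clear within a day, sample extra tubes sooner. Then fix the conditions, repeat from new cultures, check that complementation restores settling, and report all three liquids.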